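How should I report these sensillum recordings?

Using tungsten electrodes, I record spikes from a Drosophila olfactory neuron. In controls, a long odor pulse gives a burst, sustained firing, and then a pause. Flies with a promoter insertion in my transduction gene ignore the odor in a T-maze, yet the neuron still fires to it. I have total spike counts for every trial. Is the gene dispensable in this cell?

Best answer: You cannot tell yet, because a promoter insertion can ruin odor preference while leaving working protein in the neuron. Record a confirmed null, your insertion line, and wild type under identical conditions. Set windows for the burst, plateau, and pause from wild type, then subtract the pre-odor firing rate from the rate in each. Total counts let changes in one phase mask another. A phase lost in the null supports a requirement even if your insertion spares it, while responses persisting there suggest another pathway. If the alleles disagree, try cell-specific rescue.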